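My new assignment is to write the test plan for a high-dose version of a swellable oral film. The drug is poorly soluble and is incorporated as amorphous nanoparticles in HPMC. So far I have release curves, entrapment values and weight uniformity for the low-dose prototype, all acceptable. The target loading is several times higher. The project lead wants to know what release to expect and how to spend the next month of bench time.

A persistent gel can release less drug in total when it is loaded with more. The likely reason is that amorphous particles dissolve faster than drug escapes, until it precipitates inside. Square-root scaling misses this, and even assuming constant released mass can overestimate delivery severalfold. Good entrapment will not warn me.

1. I will measure release at the target loading immediately, alongside the prototype. Polymers that look equivalent at low loading can differ enormously at high loading.

2. I will time complete disintegration in simulated saliva. Around nine hours would worry me and around six would be more encouraging, although there is no established cutoff.

3. I will prepare the assay for only a few percent release. Expected concentration is measured payload × area × fraction released ÷ medium volume. Assuming 4 mg/cm², 1 cm², 3% and 100 mL gives 1.2 µg/mL, so I need low standards and minimal dilution.

4. If release collapses, I will replace the matrix with one that disintegrates faster. This deserves most of the month. Hydroxypropyl starch comes first, followed by pregelatinized starch, which may level off earlier. I will not count on simply casting thinner HPMC.

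5. I will leave plasticizer swaps and small additions of polyvinyl alcohol or alginate until last. They are unlikely to restore release, and those additives can reduce entrapment.

6. I will compare entire curves as percentage and mass per area. An early plateau or reduced mass calls for assay and X-ray diffraction of the spent film. Comparing dose per volume with measured solubility will show whether the medium could be saturated. Any replacement film also needs content uniformity and storage crystallinity checks.

The evidence is narrow and in vitro, and precipitation remains an inference. I will include intermediate loadings to find whether, and where, our film fails.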